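Identical settings can give an unequal test when samples perform best under different conditions. Neuroscientists meet this when looking for a torus, or doughnut shape, in the activity of recorded and simulated navigation cells. Selecting the most active moments favours the recordings, whereas selecting at random favours simulations that lack rhythms. The selection rule picks the winner.

Cell biologists meet it when using a peptide to restore a truncated receptor's ability to support cell fusion. On the full receptor's timetable, recovery looks weak, probably because the repaired version needs longer to engage. In each field, an apparent shortcoming belongs partly to the protocol.

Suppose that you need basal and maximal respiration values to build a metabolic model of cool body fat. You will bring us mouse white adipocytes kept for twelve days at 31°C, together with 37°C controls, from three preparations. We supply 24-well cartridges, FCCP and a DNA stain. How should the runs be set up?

Your cultures have adjusted to different environments, so any single setting may flatter one of them. Assay temperature acts here as the selection rule or timetable does above. Our default of 37°C would favour your controls and could make your model understate the capacity of cool fat relative to warm fat.

Specifically, the adapted cells' higher FCCP-stimulated maximum shows at 31°C but can be lost from view at 37°C, for reasons still unresolved. Their roughly 2.5-fold basal increase shows at both. Please don't treat equal maxima at 37°C as unchanged capacity or an adaptive loss of reserve.

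Although the receptors are each given their own holding temperature, your groups need both temperatures, since controls also respire faster when warmer. Book side-by-side runs at 31°C and 37°C, allowing about 90 minutes without CO2 beforehand. Titrate FCCP from 1 µM, subtract each well's rotenone/antimycin background, normalize to DNA, and compare groups within each run.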